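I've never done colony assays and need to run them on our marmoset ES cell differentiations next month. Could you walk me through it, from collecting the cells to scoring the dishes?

Assuming you mean blood colonies, I'd use a complete human methylcellulose medium containing SCF, IL-3, GM-CSF and EPO, such as MethoCult Enriched. Cytokine cross-reactivity varies, so practise beforehand, ideally with marmoset marrow as a positive control.

1. Thaw the medium overnight in the fridge, shake well and make 3 mL aliquots.
2. Sample several differentiation days, such as 8, 11 and 14. Collect floating cells, dissociate the rest with collagenase followed by brief TrypLE, filter at 40 microns and count live cells.
3. Add 0.3 mL of cells in IMDM with 2% FBS to each aliquot, aiming for 10,000 and 50,000 cells per dish. Vortex and let the bubbles rise.
4. Dispense 1.1 mL into each of two untreated 35 mm dishes using a syringe and blunt 16-gauge needle, then tilt to spread.
5. Put them in a larger covered dish with an open dish of sterile water, because drying ruins the assay. Incubate at 37°C with 5% CO2.
6. Look at day 7 and score over a grid at days 12 to 14. Erythroid colonies are red, CFU-GM have at least 40 colourless cells, and mixed colonies contain both lineages.

Report colonies per 100,000 cells plated. Undifferentiated cells can form smooth, compact balls that mimic colonies, so pick a few of each type for cytospins and Giemsa staining while you learn.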